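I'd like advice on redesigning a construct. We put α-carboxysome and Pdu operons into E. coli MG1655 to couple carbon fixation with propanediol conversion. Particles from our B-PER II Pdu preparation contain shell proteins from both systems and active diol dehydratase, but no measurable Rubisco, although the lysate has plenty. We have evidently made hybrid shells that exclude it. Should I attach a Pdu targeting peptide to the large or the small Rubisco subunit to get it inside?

Order neither fusion yet. Your Rubisco may already be enclosed in particles that the Pdu preparation leaves behind. The two systems can exchange shell proteins while keeping their cargo largely apart, so seeing both shell families does not show that you collected both populations.

First, grow 800 mL and separate it into equal lots before lysis. Resist merging the following protocols, since we cannot yet explain why they select different particles.

Wash lot A in TEMB, which is 10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃. Give it twelve 30-second sonication pulses, 30 seconds apart, in TEMB with protease inhibitors and 10% CelLytic B. Centrifuge for 10 minutes at 12,000 × g, then spin the supernatant for about 30 minutes at 47,000 × g. Resuspend in TEMB, load onto 10–50% sucrose and spin for 30 minutes at 105,000 × g. Blot the fractions, looking near 40%.

Wash lot B twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Add 25 mL of a 2:3 mix of this buffer and B-PER II, supplemented with 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. After 50 minutes of gentle room-temperature shaking, clarify for 10 minutes at 12,000 × g and pellet for 20 minutes at 20,000 × g. Wash in the 2:3 mix, resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, and finish with three one-minute clearing spins at 12,000 × g.

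Now assay Rubisco and dehydratase in both lots, probe both shell families and check integrity by electron microscopy. Treat single-operon strains identically, as selectivity needs confirming in E. coli. Co-expression may lower both activities, perhaps by half for dehydratase per milligram.

If lot A holds Rubisco in intact particles, you need no tag to encapsulate it. If neither lot does, follow it through the discards before redesigning. To learn whether any particles carry both enzymes, use two-colour imaging of intact cells.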